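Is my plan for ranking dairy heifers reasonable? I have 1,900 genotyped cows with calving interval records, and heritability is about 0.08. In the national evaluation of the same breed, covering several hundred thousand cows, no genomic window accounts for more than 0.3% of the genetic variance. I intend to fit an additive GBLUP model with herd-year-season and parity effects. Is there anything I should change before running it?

GBLUP is the standard choice, and its weakness is that it assumes the same prior variance for every marker. That costs accuracy when a trait has around 50 QTL, some of them large. A tuned random forest can then do better even without dominance or epistasis, particularly at a sample size and heritability like yours.

Your national figures rule that situation out. If no window exceeds 0.3%, hundreds of regions at least must contribute, and an evaluation of that size would have revealed large ones. Trees have nothing to concentrate on. Their accuracy drops as the variance spreads over more loci, whereas GBLUP's holds roughly steady. Small numbers and low heritability alone give you no reason to switch.

Go ahead as planned. Build the genomic relationship matrix for cows and heifers together, fit your fixed effects, and add a permanent environmental effect if cows have repeated records. Validate by masking the youngest cows' records, then refit with everything and rank the heifers. Report reliabilities, which will be low with so little information.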